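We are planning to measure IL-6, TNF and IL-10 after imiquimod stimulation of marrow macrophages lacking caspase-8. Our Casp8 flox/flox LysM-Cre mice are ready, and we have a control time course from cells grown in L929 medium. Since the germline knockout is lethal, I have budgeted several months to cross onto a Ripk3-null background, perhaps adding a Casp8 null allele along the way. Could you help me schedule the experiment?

Try the mice you already have before making either cross. Their marrow can produce deficient macrophages with RIPK3 intact, and removing Ripk3 would suppress much of the cytokine effect you hope to measure.

The null allele could also set you back. Flox/null marrow in L929 medium may leave you only undeleted cells, perhaps because a single recombination eliminates caspase-8 before progenitors can spare it.

Start flox/flox LysM-Cre and Cre-negative littermate cultures in complete DMEM, replacing L929 medium with 100 ng/mL recombinant M-CSF. On day 6, transfer 1.75 million cells into each well of a six-well plate. The next day, add 5 µg/mL imiquimod, then sample after 3, 6 and 12 hours. Include LDH measurements to track death. Use 30 µM necrostatin-1 only in comparison wells, starting at stimulation. Deletion should raise IL-6 and TNF and lower IL-10.

Treat this first run as a pilot, because reports from other labs conflict and the contributions of genotype and medium have not been separated. Check yield, and confirm deletion in the macrophages by PCR and immunoblot.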